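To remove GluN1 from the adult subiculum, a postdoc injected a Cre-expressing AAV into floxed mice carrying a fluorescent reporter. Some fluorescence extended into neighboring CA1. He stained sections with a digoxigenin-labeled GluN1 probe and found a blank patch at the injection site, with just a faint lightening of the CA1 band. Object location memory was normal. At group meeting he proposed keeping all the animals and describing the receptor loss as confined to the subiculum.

The claim of confinement needs a direct test, because Cre reached CA1. Each neuron there recombines separately, and a faintly lightened band can conceal loss of NMDA currents in something like half its cells. The color reaction is nonlinear, and expressing neurons probably obscure empty ones packed beside them. The memory task may need only the cells that remain.

The most useful addition is a count of neurons with and without currents. An average current would leave him unable to tell complete loss in some cells from a modest reduction in all. Counting fluorescent cells could overstate the loss, since the reporter needs one recombination event and the knockout needs two.

He should use the fluorescence to map the subfields and layers at risk, then sample each in several injected mice and Cre-free floxed controls, at the age used for behavior. Neurons should be clamped near −77 mV in magnesium-free solution containing 15 µM glycine and GABA receptor blockers. After recording spontaneous excitatory currents, he should block AMPA receptors with 20 µM NBQX. A positive cell retains slow events that 50 µM D-AP5 then abolishes. A negative cell has only fast events, which vanish in NBQX.

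Before trusting the count, he must confirm that virtually every control cell is positive and that negative cells had clear events before blockade. The twenty largest events in two minutes of baseline should also rise and decay faster in negative cells.

The paper should give negative cells over cells tested, the number of mice, and an exact binomial interval, with allowance for clustering within mice. For an expected fraction p and margin d, he needs about 3.84p(1−p)/d² independent cells. The result will apply to synaptic receptors. Until then, he should state that substantial mosaic deletion in CA1 is possible and untested, and describe the memory result separately as preserved performance.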